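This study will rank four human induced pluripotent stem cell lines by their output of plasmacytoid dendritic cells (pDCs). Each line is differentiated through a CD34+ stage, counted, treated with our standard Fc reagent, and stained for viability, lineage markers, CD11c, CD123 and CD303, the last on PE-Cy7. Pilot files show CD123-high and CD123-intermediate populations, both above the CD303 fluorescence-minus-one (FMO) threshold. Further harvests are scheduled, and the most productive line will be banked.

**Rationale.** No line will be ranked until CD303 specificity is checked. CD123-intermediate cells can bind the conjugate nonspecifically, probably through CD64, despite a conventional Fc block. An FMO lacks the antibody and cannot reveal this. Changing dyes or using an Fc-engineered antibody may also fail. Counting both populations would inflate output by roughly (high + intermediate)/high, potentially severalfold.

**Procedure.**

1. We will split each sample among no block, our standard block, purified human IgG, TruStain FcX, and IgG plus TruStain FcX. We expect the combination to work best. Because PE-Cy7 is a cyanine tandem, we will also test IgG plus a monocyte blocker to suppress dye binding.
2. We will start with 2.5 µL of each blocker in 50 µL total, titrating the IgG. After 15 minutes at room temperature, we will stain without washing.
3. Within live, lineage-negative, CD11c-negative cells, we will compare CD303 intensity and percent positive separately for each CD123 population. The chosen condition must minimize intermediate-cell signal while preserving CD123-high staining.
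4. Intermediate cells that lose their signal will be reported as CD303-negative. Persistent signal will require CLEC4C mRNA measurement in sorted subsets. Where restaining is impossible, it will be labeled unverified and possibly nonspecific.
5. Frequency will be the fraction of live cells that are CD123-high and retain CD303. Yield will be that fraction multiplied by the live cell count.

**Function.** After 24 hours of IFN-β and IFN-γ priming, we will stimulate with CpG-A for 5–12 hours and stain intracellular IFN-α. We expect a minority of CD123-high cells, and hardly any intermediate cells, to respond. Some intermediate cells may mature later, but the fraction will not be counted wholesale as precursors.

**Limits.** The supporting evidence is thin and comes from cord blood cultures, so each line needs its own comparison. CD64's role is inferred from expression after priming, which itself induces CD64. Gates will be reassessed after stimulation because activation can lower CD123.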